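A geneticist would naturally assume that a recessive mutation, rescued by the normal gene, amounts to having no protein. But I read that a regulator which normally switches between repressing and activating genes can be jammed in repression by one substitution. Its targets are then quieter than in a knockout.

My other reading concerns DTX2, an enzyme that tags other proteins. Small mutations in its recognition domains cripple it, although it works with those domains neatly removed. Possibly the damaged domains misfold or get in the way. In both cases, the broken piece has effects that an empty space wouldn't.

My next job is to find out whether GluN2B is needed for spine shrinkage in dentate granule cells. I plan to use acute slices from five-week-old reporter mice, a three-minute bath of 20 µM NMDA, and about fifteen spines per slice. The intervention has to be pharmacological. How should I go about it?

Any drug leaves me with an impaired receptor still in position, so I must ask what it can still do. Like the jammed regulator, it may keep one output. In CA1, agonist binding drives shrinkage through the GluN2B tail, even when allosteric Ro 25-6981 cuts current by half. If granule cells match, that drug would hide a requirement, whereas the DTX2 mutations invent one.

I can't copy the deletion remedy, so I need to stop agonist binding. I'll use the glutamate-site competitor conantokin-G at 2 µM, beginning 40 minutes before the baseline and continuing throughout, against vehicle. Granule cells are an extrapolation, so I'll also check that D-APV prevents their shrinkage and that plugging the pore with MK-801 does not.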